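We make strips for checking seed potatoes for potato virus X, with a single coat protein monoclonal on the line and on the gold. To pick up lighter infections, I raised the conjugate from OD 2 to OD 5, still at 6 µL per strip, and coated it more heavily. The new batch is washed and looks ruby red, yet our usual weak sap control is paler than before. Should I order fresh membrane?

A line forms when virus that has picked up gold during migration still has free epitopes for the capture antibody. Your detector gets to those epitopes first. Both of your changes added detector, so the virus may now arrive too covered to stick, despite its repeating coat and your washing.

Before replacing membrane, vary the two settings together. Find the least antibody that keeps salt-challenged OD 1 gold near an A540/A620 of 3. Coat at 0.5, 1, 1.5 and 2 times that level, then block, wash and check the spectra for aggregation. Apply 6 µL of each at OD 0.5, 1, 2, 4, 6 and 8, making sure the grid brackets both previous recipes. Run weak positive and healthy sap in duplicate. Keep the darkest stable condition with clean negatives, and explore further if it falls at a boundary.

Experience is mixed across labs: some strips favor OD 0.5, and others gain until background intervenes at OD 4–6. Check your choice against the original recipe with replicated sap dilutions.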